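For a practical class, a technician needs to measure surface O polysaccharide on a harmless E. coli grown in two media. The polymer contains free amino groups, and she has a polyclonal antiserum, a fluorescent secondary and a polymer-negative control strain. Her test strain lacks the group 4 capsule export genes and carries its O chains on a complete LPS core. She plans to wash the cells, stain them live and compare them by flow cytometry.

**Which step matters most?** She should stain the live cells as planned, using an antiserum dilution that clearly separates them from the negative strain. A series from 1:500 to 1:10,000 is a reasonable place to start.

**When would live staining mislead, and does that apply here?** It can give faint, variable signals in deep-rough strains that display the polymer only as loose capsule, which probably detaches during washes. Those cells call for dilute formalin before washing, since it appears to hold the capsule through its amino groups. Her strain exports no such capsule, and its O chains are covalently joined to LPS. They will stay on through washing, so amino groups alone give her no reason to add an overnight fixation.

**How should she finish the measurement?** She should give washed cells an hour with antiserum at 4°C, rinse in PBS with 1% BSA, and add secondary for an hour on ice. After another rinse and routine post-fixation, she can acquire the samples and compare mean fluorescence between media, subtracting each secondary-only background.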